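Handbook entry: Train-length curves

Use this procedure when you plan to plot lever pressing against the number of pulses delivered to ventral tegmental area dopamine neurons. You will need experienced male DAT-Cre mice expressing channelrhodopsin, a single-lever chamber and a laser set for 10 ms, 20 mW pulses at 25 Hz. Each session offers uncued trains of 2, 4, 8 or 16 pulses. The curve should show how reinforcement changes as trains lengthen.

1. Establish stable pressing with the lever re-arming immediately. Do not build the curve from these sessions: 4, 8 and 16 pulses give similar rates, probably because mice are already near their top speed.

2. **Add a 1 s lockout, timed from train offset, during which presses earn nothing.** This reveals the slope. Pressing stays high at 16 pulses, becomes intermediate at 8 and drops to floor at 2 or 4.

3. Verify the effect in our chambers, because results differ between labs. Give each mouse 2 and 16 pulses at both 0 and 1 s, in counterbalanced order, and calculate press rates outside stimulation. A new or wider gap at 1 s indicates that immediate re-arming conceals differences.

4. Also pilot random ratios averaging 5–10 presses per train. These distinguish frequencies in rats, although their value for train length isn't established.

5. Plot presses, since the schedule caps trains earned. Leave lengths that fall to floor unranked.

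6. Collect the full curve with a lockout near 1 s, adjusted from your pilot.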